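Dear colleague,

A sequencing read of a hundred bases aligns only where it closely resembles the reference. When a duplicated gene's introns have diverged, their reads drop out, and a complete copy looks intronless. Any method that recognises things by one feature can mistake alteration for disappearance. That brings me to your plan.

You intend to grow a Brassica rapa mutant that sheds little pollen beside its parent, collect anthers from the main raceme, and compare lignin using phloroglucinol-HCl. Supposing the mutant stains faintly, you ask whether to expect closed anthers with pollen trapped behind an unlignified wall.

Your stain is selective too, and what it cannot recognise will look missing. It mainly detects coniferaldehyde residues, so lignin poor in these would vanish like the divergent introns, exaggerating the loss.

I wouldn't predict closed anthers. In Arabidopsis, nearly unstained anthers can keep their lignin autofluorescence, probably because composition has changed, and open normally while the pollen aborts inside. That rests on one mutant, so in Brassica it is a possibility to check.

Take at least three plants per genotype. Section anthers through the time of opening, apply Alexander stain to intact ones, and compare wall autofluorescence under 405 nm excitation. Normal opening with green, collapsed grains means abortion. Even if complementation restores colour and fertility, don't write "likely impairs dehiscence" unless anthers stay shut or open late with pollen inside.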